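A method that collects a structure along with its neighbours will attribute the neighbours' contents to the structure. Cell biologists meet this when they open cells gently and spin out the large membranes. Small vesicles stay behind in the liquid, and their sealed cargo is mistaken for free cytosolic protein.

Antibody engineers meet it when selecting binders on cultured cells. The cells secrete a matrix, and clones attached to it are harvested as though they recognised the cell surface. Both groups must take the neighbour out of the count.

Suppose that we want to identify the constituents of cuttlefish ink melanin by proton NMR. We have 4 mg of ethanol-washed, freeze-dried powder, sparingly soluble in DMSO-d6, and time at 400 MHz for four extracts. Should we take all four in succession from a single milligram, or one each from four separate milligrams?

Either way, we are judging composition by what turns up in a liquid, which receives adsorbed and integral material alike. Any ink residue on the granules would be our vesicle cargo or matrix. Four separate portions could agree beautifully while all crediting melanin with the same foreign peaks.

For cuttlefish this is a suspicion. In washed brain neuromelanin, however, only about 5% dissolves, and the first extract can carry loose compounds, including one at 7.2 ppm that imitates aromatic pigment.

Choose the succession, and borrow the neuromelanin conditions as a start. Stir very slowly in 0.7 mL for 48 hours without sonicating, centrifuge, and renew the solvent. Give each extract water suppression and about 8,000 scans. Add a diffusion measurement before assigning peaks. Small, loose compounds should move quickly and fade across the series, whereas pigment signals should persist.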